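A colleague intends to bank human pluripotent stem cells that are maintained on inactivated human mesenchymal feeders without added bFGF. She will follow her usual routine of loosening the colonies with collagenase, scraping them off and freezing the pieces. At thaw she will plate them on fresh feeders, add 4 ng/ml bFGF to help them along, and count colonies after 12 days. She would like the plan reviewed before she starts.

Change the harvest to Accutase and freeze single cells. Keeping colonies in pieces seems protective because isolated pluripotent cells often die, yet in this kind of culture scraped collagenase clumps produce fewer colonies after thawing.

She should also remove the bFGF from her plan. It limits differentiation on mouse feeders and in defined feeder-free media, but here it suppresses the recovery of thawed single cells, with greater losses as the dose approaches the one she proposes.

The revised routine has five steps.

1. Confirm pluripotency markers and a normal karyotype in the cultures, which should already be growing without added bFGF.
2. Make a single-cell suspension with Accutase, following the product instructions.
3. Freeze the contents of each well in a separate vial.
4. Thaw onto mesenchymal feeders and add no bFGF at any feed during the 12 days.
5. Recheck markers and karyotype, since plentiful colonies can still be abnormal.

She can adopt this directly for H1, H9 or DF19 on adipose-derived feeders in 20% knockout serum replacement medium made without ROCK inhibitor, because those are the conditions in which the advantage is established.

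With any other line, feeder source or medium, she should first freeze matched wells by both methods and thaw equal fractions in triplicate, with and without bFGF. No later than day 12, and before colonies run together, she should count those that are undifferentiated and alkaline phosphatase-positive and estimate their total area. Single cells earn the switch if they give more colonies covering at least as much area. Failing that, she keeps clumps, or troubleshoots if neither recovers well. In such a setup, bFGF is omitted only if yield improves without more differentiation. The comparison picks a procedure without explaining why it works.

For everyday passaging where genetic stability is the priority, she should keep clumps, as repeated single-cell passaging is linked to selection of abnormal clones. For the bank, she should rewrite the plan around Accutase and a recovery without added bFGF.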